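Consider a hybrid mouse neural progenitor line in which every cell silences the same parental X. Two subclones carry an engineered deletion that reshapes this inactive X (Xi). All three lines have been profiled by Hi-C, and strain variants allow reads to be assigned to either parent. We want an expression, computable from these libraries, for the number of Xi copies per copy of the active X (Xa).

A hasty count of all read ends could report an extra Xi in something like a fifth of cells when none has one. To see why, write the expected count for a homolog as

N = n × m × (w + t).

Here n is copy number, m covers depth and allele assignment, and w and t are the per-copy yields of ends from within-chromosome (cis) and between-chromosome (trans) pairs. Autosomal normalization removes the general allelic difference in m, leaving

observed ratio = true ratio × B, where B = (w + t) for Xi / (w + t) for Xa.

The Xi yields more cis pairs, plausibly because of its folding, so B exceeds 1. Dividing by the parental line leaves the factor B(clone)/B(parent), which need not be 1, since structural edits can raise B. Trans yields appear nearly equal for the two Xs, so discarding cis pairs removes w and brings B close to 1. The procedure follows.

1. Retain deduplicated trans pairs with both mapping qualities at least 30, omitting pairs between the X homologs.
2. Assign each end from its own variants, since a mate on another chromosome cannot identify its allele.
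3. For each chromosome c, tally I(c) from the Xi's parent and A(c) from the Xa's parent. Remove autosomes with outlying I(c)/A(c), as they may be aneuploid.
4. Compute Xi/Xa = [I(X)/A(X)] / [ΣI(c)/ΣA(c)], summing over retained autosomes.
5. Judge this against the identically normalized autosomes. Balance predicts 1, an extra Xi 2, an extra Xa 0.5 and Xi loss 0, while mixtures fall between.
6. Repeat with all pairs, cis pairs and cis pairs spanning at least 20 kb. An excess absent from trans points to a contact artifact.

Equal trans yield rests on limited evidence, and compaction or nuclear position could disturb it. Sensitivity to rare aneuploid cells is untested. Verify the ratio with genomic DNA, absolute counts by karyotyping, and inactivation by Xist RNA FISH.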